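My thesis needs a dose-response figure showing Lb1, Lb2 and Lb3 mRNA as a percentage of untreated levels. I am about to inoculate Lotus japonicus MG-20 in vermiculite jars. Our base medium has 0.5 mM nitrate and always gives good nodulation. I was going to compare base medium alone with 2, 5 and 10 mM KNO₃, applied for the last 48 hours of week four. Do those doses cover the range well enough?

Your curve needs a true zero. Good nodulation does not mean leghemoglobin is unaffected: 48 hours at 0.5 mM can cut its mRNA by around half. Calling that level 100% would understate every decline.

Leave nitrogen out of the base medium from inoculation onward. Then apply 0, 0.5, 2, 5 and 10 mM for your 48 hours, with matching KCl controls, and set each gene's nitrate-free value to 100%. Little is established about weeks spent at 0.5 mM, so keep extra jars on the old medium if that comparison matters.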